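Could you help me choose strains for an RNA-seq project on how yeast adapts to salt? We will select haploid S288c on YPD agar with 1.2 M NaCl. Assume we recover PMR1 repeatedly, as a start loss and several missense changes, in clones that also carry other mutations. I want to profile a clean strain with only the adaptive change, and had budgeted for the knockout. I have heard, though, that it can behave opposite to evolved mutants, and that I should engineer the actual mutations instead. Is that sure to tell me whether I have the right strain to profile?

Yes. In your background and on those plates, evolved PMR1 start-loss and missense alleles give resistance, and rebuilding them in the ancestor reproduces it. Removing the gene gives sensitivity, so your original budget would buy the transcriptome of a strain that handles salt worse than its parent. Perhaps the evolved alleles keep some protein or regulatory sequence, or perhaps the knockout upsets an adjacent gene, but an exact copy of the mutation is a valid test under both accounts.

1. Pick the start loss and at least one missense change. Introduce each separately at the PMR1 locus of your unevolved parent, and confirm the edits by sequencing.

2. If editing leaves a marker, put the same insertion beside wild-type PMR1. That strain becomes your control for both growth and expression.

3. Before extracting RNA, spot tenfold serial dilutions of the parent, edited strains, evolved clones and knockout next to each other on YPD and on YPD with 1.2 M NaCl.

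4. Judge the strains by that growth. The knockout and the evolved alleles both raise ENA1 reporter expression and both confer lithium resistance, so either check would approve the wrong strain.

5. Accept an allele as sufficient when its edited strain matches the clone it came from.

6. Should an edit give only part of the resistance, look at the clone's other mutations. One option is to backcross to an unevolved strain and dissect tetrads, where mostly 2:2 segregation indicates one locus. Sequence separate pools of at least 18 resistant and 18 sensitive spore clones, with equal cell amounts from each. A lone causal variant and its close neighbours should approach 100% and 0% of reads respectively, with unlinked passengers near half.

Spend the RNA-seq budget on the edited strains that pass step 5 and their matched control, adding the knockout only as a contrast.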